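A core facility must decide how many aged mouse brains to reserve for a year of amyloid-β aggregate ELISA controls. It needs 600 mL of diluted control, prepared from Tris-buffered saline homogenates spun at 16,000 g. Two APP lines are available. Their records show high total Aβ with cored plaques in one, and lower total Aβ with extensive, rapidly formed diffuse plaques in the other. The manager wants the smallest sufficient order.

Start from what survives the spin. Let S be the assay-detectable concentration of aggregates that stay soluble at 100,000 g. Let L be that of larger material which stays suspended only at 16,000 g. The two supernatants then contain C16 = S + L and C100 = S.

Dense cores hold much Aβ but mostly pellet at either force, so total Aβ predicts neither quantity reliably. Diffuse plaques probably break up during homogenisation and feed L. Rapid aggregation can thus shrink S while enlarging L, letting the diffuse line lead on C16 yet trail on C100.

Since that mechanism is unproven, measure both concentrations in dilution series from a split supernatant of each line. Subtraction gives the sedimentable share, L/C16 = 1 − C100/C16.

If one brain yields V mL of 16,000 g supernatant that reaches the target signal at D-fold dilution, it supplies V × D mL. Choose the line with the larger product and reserve 600/(V × D) brains, rounded up. If its sedimentable share is high, mix while dispensing and do not clarify further, or the calculated yield will be lost.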